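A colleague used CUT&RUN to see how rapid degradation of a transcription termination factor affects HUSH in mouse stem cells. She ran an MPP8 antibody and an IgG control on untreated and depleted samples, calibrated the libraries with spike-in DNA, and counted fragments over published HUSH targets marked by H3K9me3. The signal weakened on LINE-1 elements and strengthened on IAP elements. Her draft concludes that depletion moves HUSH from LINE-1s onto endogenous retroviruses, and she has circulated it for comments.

The data support a change in MPP8 binding, but the claim that HUSH moves could have the wrong sign at IAPs. These elements recruit TRIM28, and MPP8 associates with TRIM28 complexes independently of HUSH. An antibody-directed nuclease is as blind to its target's partners as an immunoprecipitation is. Neither calibration nor a published target list helps when both complexes use the same DNA.

The essential revision is to run TASOR, the defining HUSH subunit, in untreated and depleted cells alike. An endogenous epitope tag is preferable to the available antibodies. TRIM28 should be mapped in the same material. She should then rework the analysis as follows.

1. Replace the published list with her own untreated peaks, classed as having both subunits or only MPP8. Her H3K9me3 filter may discard half or more of the TASOR sites, and the mark also occurs at MPP8 sites that lack HUSH.

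2. Separate TRIM28-positive from TRIM28-negative targets, retain the LINE-1 and LTR distinction, and use H3K9me3 only as a further subdivision.

3. Tabulate log2(depleted/untreated) from calibrated counts for each antibody in each group.

4. Judge HUSH by the TASOR column. An increase at IAPs would support her draft. A decrease would mean that HUSH leaves those elements too, while MPP8 builds up independently.

5. Examine TRIM28-bound peaks that had MPP8 but no TASOR to begin with. If they gain MPP8 in step with the IAP targets, the effect probably lies outside HUSH.

6. Test whether the subunits remain abundant and associated, using western blots and co-immunoprecipitation. Measure LINE-1 ORF1 as well, allowing time for protein to accumulate.

This behavior has been described in only one cell type, so the outcome of her depletion has to be measured. Even with opposing signals, transfer of freed MPP8 to TRIM28 would remain a hypothesis. If she adds no experiments, the draft should say that HUSH occupancy at IAPs is unresolved.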